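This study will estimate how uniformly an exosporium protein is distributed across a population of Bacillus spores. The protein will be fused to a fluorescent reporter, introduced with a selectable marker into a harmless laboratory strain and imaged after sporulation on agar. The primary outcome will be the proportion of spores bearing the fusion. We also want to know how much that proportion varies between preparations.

A quick estimate from a plasmid strain could mistake uneven labeling for natural variation, while an estimate from resistance would overstate labeling. Plasmid-borne exosporium fusions leave some spores dark, often a large share, even when almost all retain the marker. The cause is unknown, but resistance reports only on the viable spore, and labeling depends on its mother cell.

The analysis will therefore use a single chromosomal copy at a neutral site, such as the amylase locus, with the native promoter and ribosome binding site. We accept a dimmer signal in exchange for labeling most spores.

In each of at least three independent preparations, we will mark 300 spores in brightfield before viewing fluorescence. An untagged control imaged at the same settings will define the threshold. We will report each labeled fraction p with standard error sqrt(p(1 − p)/n), where n is the number scored, and show the spread between preparations.

Any claim of function will require testing in a deletion mutant alongside the untagged gene. Plasmid images may illustrate approximate location, but all reported proportions will come from direct counts of the integrated strain.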